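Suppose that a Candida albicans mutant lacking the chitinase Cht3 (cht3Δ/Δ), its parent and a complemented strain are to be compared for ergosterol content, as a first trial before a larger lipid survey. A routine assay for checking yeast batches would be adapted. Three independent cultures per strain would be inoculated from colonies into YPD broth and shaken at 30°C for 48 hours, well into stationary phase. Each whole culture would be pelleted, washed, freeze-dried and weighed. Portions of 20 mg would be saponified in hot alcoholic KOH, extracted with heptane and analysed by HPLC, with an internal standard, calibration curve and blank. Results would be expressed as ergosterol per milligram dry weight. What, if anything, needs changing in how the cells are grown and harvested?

A routine yeast assay depends on recovering a representative sample, measuring its amount fairly and extracting its sterol completely. The relevant difference in your mutant is that Cht3 helps separate daughter cells from their mothers, so you should expect chains or clumps.

That would distort optical density, colony counts and aliquots drawn from a settling suspension. However, you are harvesting each whole culture and normalizing to dry weight, so none of those enters the result. Clumps should pellet readily, and a milligram of attached cells is weighed as accurately as a milligram of separate ones.

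Could retained wall material inflate that weight? Chitin makes up only a few percent of the yeast-form wall, itself a fraction of the cell's mass, so extra septal chitin should have little effect. Any broader change in composition would be a real part of ergosterol per dry weight, which is the quantity you intend to report.

Colony inocula will vary in size, and the strains may grow at different rates. That would matter in an exponential-phase harvest, but 48 hours well into stationary phase should leave modest starting differences with little influence. Stationary cells store more sterol as esters, but saponification releases it, so you will measure total ergosterol. YPD at 30°C also favours yeast growth over hyphae.

Finally, ergosterol synthesis needs oxygen, and extraction needs reagent access. Chains and small clusters in shaken broth present short diffusion distances, and hot alcoholic KOH does not depend on cells being separate to disrupt their membranes. The complemented strain will help tie any difference to the loss of Cht3.

I see nothing that needs changing in growth or harvest. Go ahead with the trial as planned.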